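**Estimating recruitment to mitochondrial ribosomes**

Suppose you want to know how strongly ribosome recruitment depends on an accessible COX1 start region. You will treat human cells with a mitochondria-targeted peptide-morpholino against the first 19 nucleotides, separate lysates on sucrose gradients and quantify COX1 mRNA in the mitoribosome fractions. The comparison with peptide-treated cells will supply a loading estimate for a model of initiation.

A ribosome fraction can lose signal simply because there is less message to load. In one human cell line, this treatment strongly and quickly reduces COX1 mRNA, so bound RNA alone can exaggerate a recruitment defect.

Harvest early and save unfractionated lysate from every sample. As a first correction, try:

Relative loading = fold change in bound COX1 mRNA ÷ fold change in input COX1 mRNA.

If both were halved, relative loading would be 1. Establish the translation block independently by [35S]methionine labeling under emetine. Carry a conjugate against nucleotides 181–199 through both assays, since it preserves synthesis and message in that line.

This control changes binding position too, so it cannot tell you whether the RNA loss follows from halted translation or from occupying the 5′ end. Laboratories also obtain conflicting results with ribosome inhibitors. Before using thiamphenicol for comparison, test it in your cells with and without the blocker. Its failure to reduce the message would not establish an artifact.

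Once labeling confirms silencing, give the model the input-adjusted estimate and report the abundance change beside it.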